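Reading hastily, I would blame surface tension for the vortices that form when opposing acid and base feeds make and destroy a surfactant in a shallow well. Yet the feeds stir the liquid even when no surfactant can form, possibly through density differences. My general note is to keep an intervention running while disabling its supposed mechanism.

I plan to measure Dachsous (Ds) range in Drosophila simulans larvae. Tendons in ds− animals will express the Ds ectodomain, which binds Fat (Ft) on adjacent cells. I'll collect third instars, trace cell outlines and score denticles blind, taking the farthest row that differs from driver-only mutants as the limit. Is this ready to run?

My reference removes the intervention altogether, like turning off both pumps. Any disturbance from supplying the agent would then be booked to its intended action. Tendon overexpression is my feed, Ds–Ft bridging my surfactant, and distant denticle changes could be my vortices. I risk claiming propagation where none occurs.

Fluid flow tells me nothing about the mechanism. What is known is that distant rows in melanogaster can shift, unexplained, even when bridges cannot form. I can only suspect this in simulans, but the plan needs to test it. I'll add ft− larvae expressing the same construct from the same driver. Because a different mutant may have different starting polarity, I'll also add ft− larvae with driver alone. Starting with five larvae per genotype, I'll measure each shift from its own baseline, and extend the range only through consecutive cells whose shift toward the tendon is greater in ds− than in ft−.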